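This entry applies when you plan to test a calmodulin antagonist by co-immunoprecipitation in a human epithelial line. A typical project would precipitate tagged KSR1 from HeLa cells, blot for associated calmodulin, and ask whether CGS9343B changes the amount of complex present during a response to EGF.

Collect resting and stimulated cells under both vehicle and drug. In mouse embryo fibroblasts overexpressing KSR1, the drug leaves resting binding alone but prevents its rapid loss after EGF, so more complex remains. Treat that as a reason to check your line.

1. Lyse and wash with 1 mM calcium, because chelation would hide calcium-dependent binding.
2. After 16 hours of serum starvation, sample at 0, 1, 5 and 10 minutes of 100 ng/ml EGF, including an IgG control. This shows whether your cells lose the complex.
3. Start from the fibroblast conditions of 40 μM drug or vehicle throughout starvation, with or without 10 minutes of EGF. Run the four together at least three times independently, since either pair alone can mislead.
4. Check viability, protein abundance and resting MEK and ERK binding, because changes would confound the comparison.
5. Correct for recovery by dividing calmodulin by precipitated scaffold, with resting vehicle set to 1. Subtract each resting value from its stimulated partner.

Report prevented loss when the baselines match, vehicle falls, and the change with drug stays near zero.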